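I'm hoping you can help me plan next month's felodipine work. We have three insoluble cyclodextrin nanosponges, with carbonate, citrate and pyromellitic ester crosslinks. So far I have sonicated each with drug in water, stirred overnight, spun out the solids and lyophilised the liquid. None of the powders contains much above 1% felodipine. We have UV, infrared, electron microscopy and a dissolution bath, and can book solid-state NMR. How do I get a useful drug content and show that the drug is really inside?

Your biggest gain will probably come from soaking the polymers in concentrated ethanolic felodipine and keeping the solid. Water pushes guests into cyclodextrin cavities, but dissolves almost no felodipine, and your spin throws away any loaded particles that sediment. Ethanol weakens binding yet supplies far more dissolved drug, which can also lodge between crosslinks. Changing both solvent and recovery can give around ten times the loading.

1. Confirm that absolute ethanol dissolves your drug completely at 10 mg/mL. Otherwise, find another volatile solvent that does so without dissolving the carrier.

2. Wet a little of each polymer with it, and drop any that turns sticky. The carbonate is the best first bet, while the pyromellitic ester may become unusable.

3. Add 100 mg of carrier to 200 mg of felodipine dissolved in 20 mL. Stir in the dark at room temperature for 48 hours.

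4. Filter off the solid and give it about three days at 25 °C to dry. Expect roughly nine tenths of the drug to stay in the filtrate.

5. Run water and 50% ethanol in parallel for each polymer. Recover the filtered solid every time, so that only the solvent differs.

6. Extract 20 mg of each product in 10 mL of ethyl acetate, with an hour's sonication and overnight stirring, then assay by UV. Calculate loading as 100 × drug mass / carrier mass, where carrier mass is product minus drug. State that denominator, since total product mass gives lower figures.

7. Extraction also counts surface deposits and undissolved drug caught on the filter, so compare each product with a physical mixture of matching composition. Look for no crystals under the electron microscope, shifted or masked infrared bands, broadened drug NMR signals, and release without an initial burst.

Choose the highest loading that passes those checks. The approach rests on little evidence and its mechanism is inferred, so repeat the screen whenever you change drug.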